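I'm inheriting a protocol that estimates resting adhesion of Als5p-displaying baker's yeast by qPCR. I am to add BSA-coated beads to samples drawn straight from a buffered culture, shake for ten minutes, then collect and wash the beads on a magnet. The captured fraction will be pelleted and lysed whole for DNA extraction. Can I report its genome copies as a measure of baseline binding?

The word "pelleted" catches my eye, because spinning and gently resuspending these cells before an assay raises their initial adhesion about 1.7-fold. Here, though, the spin comes after binding has ended and the free cells have been washed away. Neither stronger adhesin patches nor new clumps could add cells to that fraction, and all of it gets lysed anyway. The amount of DNA is settled before the rotor starts. I'll follow the protocol unchanged and report the copy numbers as baseline binding.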